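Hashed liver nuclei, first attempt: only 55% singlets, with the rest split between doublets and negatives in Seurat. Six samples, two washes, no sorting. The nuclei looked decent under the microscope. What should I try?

My best bet is high tag background from debris and leftover antibody. Liver preps carry plenty of sticky material even when the nuclei look good, and it blurs the gap between positive and negative, inflating both doublets and negatives. Clumping or overloading comes next, followed by weak staining or shallow tag sequencing.

Check the existing data first, since some nuclei may be recoverable. Remove low-RNA barcodes, which are often debris, then plot each tag's distribution and the tags against each other. Two clear peaks with a misplaced cutoff mean a calling problem, so try CLR with the other margin, adjust positive.quantile, or run deMULTIplex2. Smeared peaks and abundant tags in empty droplets indicate background. Two strong tags with mixed lineage markers suggest real doublets, which should be about 8% at 10,000 recovered on standard Next GEM. High RNA alone is unreliable here because many hepatocytes are polyploid. If tag counts are low throughout, sequence deeper if saturation is low, and otherwise revisit staining.

Next time, I would stain each sample separately, pool, and sort DAPI-positive single nuclei, which removes debris and free antibody together. Gate on pulse width and keep the 2N, 4N and 8N peaks so you don't lose hepatocytes. Without a sorter, use an iodixanol cleanup before staining and increase to three or four washes.

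Confirm that the hashtags target the nuclear pore complex, as the usual surface hashtags won't label nuclei reliably. Block in 2% BSA with Fc block and RNase inhibitor, and titrate around 0.25 to 1 microgram per million nuclei. Spin the antibody at 14,000 g for 10 minutes to remove aggregates. Pellet nuclei at 500 g for 5 minutes in a cold swinging bucket, then filter, count with a fluorescent dye and load promptly.

Pilot this on two samples of spare tissue. If separation stays poor, use separate lanes, or genotype demultiplexing if your donors are genetically distinct.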